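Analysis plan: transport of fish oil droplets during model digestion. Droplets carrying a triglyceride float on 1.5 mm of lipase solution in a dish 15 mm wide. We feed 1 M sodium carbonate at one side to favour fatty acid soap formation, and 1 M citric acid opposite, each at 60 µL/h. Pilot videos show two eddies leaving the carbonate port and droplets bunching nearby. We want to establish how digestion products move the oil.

Most analysts would assign the eddies to soap pulling the surface outward. However, molar feeds can stir a layer this deep without any soap, possibly through buoyancy. We will therefore attribute circulation and bunching separately.

1. We will compare pumping, Q/(hL), with buoyancy, Δρgh³/(48μL), using feed rate Q, depth h, width L, viscosity μ, gravity g and measured density difference Δρ. Here these are roughly 1 µm/s and, before dilution, several mm/s.
2. As the decisive control, we will retain both feeds, depth and rate while omitting triglyceride, then lipase, using carrier oil free of fatty acids and digestible fat. Water feeds cannot substitute, since they remove chemistry and density contrast together.
3. Every run will receive a two-minute particle image velocimetry average and a separate bunching score.
4. We will swap ports to check that the pattern follows the solutions.

Whatever survives both omissions does not require soap, although changed speeds may reveal a contribution. Because heat and salt gradients remain, we will claim buoyancy only if matching feed and bath densities with a weakly surface-active additive weakens the eddies.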